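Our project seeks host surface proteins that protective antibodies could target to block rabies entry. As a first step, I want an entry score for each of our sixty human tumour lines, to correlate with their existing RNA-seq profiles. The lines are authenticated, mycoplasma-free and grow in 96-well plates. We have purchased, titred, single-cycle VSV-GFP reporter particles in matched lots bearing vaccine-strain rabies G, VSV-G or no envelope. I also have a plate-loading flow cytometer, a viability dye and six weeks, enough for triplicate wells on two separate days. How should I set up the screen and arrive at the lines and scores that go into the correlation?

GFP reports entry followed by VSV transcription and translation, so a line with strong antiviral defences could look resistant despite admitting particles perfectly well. Suppose a line stayed dark with VSV-G but turned green with rabies G. Its core would evidently work, so the control would have failed at entry. Logic cannot tell me whether such lines exist, but limited experimental evidence indicates that occasional tumour lines resist VSV-G while admitting other envelopes well. Dividing by VSV-G would inflate their scores, and requiring it would discard them. Plotting the two signals against each other will reveal any in my panel.

I will run both envelopes and dose-matched bald particles on all sixty lines, in triplicate on two days, repeating saturated wells at lower doses. Any line reproducibly positive with either envelope enters the correlation, while those negative with both remain unresolved. My score will be rabies G infectivity alone, Poisson-corrected, background-subtracted and divided by inoculum, expressed as a log ratio to a fixed susceptible line. Undetected entry becomes an upper bound, ranked lowest. Since antiviral state still contributes, I will analyse VSV-G alongside and favour candidate genes associated specifically with rabies G.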